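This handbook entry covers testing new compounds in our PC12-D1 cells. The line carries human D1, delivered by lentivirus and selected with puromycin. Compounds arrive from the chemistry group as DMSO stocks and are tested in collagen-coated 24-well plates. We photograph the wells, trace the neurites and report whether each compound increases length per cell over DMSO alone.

1. Passage and plate in 10 µM haloperidol. Unblocked cells grow neurites despite selection, apparently through their own dopamine, which can mask hits.
2. Wash well the following day, because residual antagonist opposes test compounds.
3. Dose in 10 µM reserpine and leave it in every well, including DMSO controls. It depletes dopamine, preventing renewed background growth.
4. Trace at 48–72 hours and subtract the reserpine-plus-DMSO value to isolate each compound's effect.
5. Confirm that 10 µM SKF81297 restores outgrowth under reserpine, since these starting doses rest on limited evidence.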